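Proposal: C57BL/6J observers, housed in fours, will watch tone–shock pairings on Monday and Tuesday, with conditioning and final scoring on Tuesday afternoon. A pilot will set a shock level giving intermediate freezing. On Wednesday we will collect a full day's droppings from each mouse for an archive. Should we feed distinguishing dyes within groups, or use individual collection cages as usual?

Review: A freezing ceiling would be the common worry, but your pilot covers it. The day spent alone catches my eye, because waiting conditions can alter what living material does next. Rat insulin-producing cells left a week in serum-free culture, for example, can stop dividing in response to steroids. Likewise, isolating C57BL/6J observers from 24 hours before observation weakens their subsequent fear acquisition.

Such an effect needs a test that comes after the isolation. Your mice have their cagemates before and between sessions, and every freezing score is recorded by Tuesday. Nothing on Wednesday can change those scores. Use the individual collection cages in the usual way, which assigns each sample unambiguously and spares you the dyes.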